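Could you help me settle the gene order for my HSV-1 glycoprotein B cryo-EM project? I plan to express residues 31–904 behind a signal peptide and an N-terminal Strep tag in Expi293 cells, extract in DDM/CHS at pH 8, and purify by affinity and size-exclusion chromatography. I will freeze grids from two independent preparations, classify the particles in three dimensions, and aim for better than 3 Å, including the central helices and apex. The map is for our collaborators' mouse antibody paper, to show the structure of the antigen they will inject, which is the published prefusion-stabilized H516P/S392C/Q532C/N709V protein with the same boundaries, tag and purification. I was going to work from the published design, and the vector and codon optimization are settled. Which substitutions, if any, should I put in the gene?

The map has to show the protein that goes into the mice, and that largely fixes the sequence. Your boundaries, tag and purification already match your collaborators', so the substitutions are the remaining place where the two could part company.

Could those substitutions give you a misleading structure? A design that blocks the postfusion form does not necessarily preserve the native prefusion one. A proline in the central helix could favor a bend, and an engineered disulfide could hold a domain in a position that it normally visits only briefly. If you were claiming to show gB as it sits on the virion, that would be a real risk, and you would need wild type for comparison.

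Your map, however, is meant to show the injected antigen. Any bent helix or opened apex that the substitutions produce will also be present in the protein the mice receive, so it belongs in the figure. Removing or replacing even one of them could give you an excellent map of something the animals never saw.

Order residues 31–904 with H516P, S392C, Q532C and N709V, exactly as published. Then classify the particles from your two preparations as planned, and describe whichever conformations you find as those of the engineered antigen.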